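How often is my "zero" just a smaller number? I've been reading about mice whose gene-rearranging enzyme should work only after doxycycline. It acts in the untreated thymus anyway. Because the rearrangement is permanent, a growth-promoting allele can turn that leak into fatal overgrowth, while the intended target organ looks clean.

Then there is the yeast proteasome, whose regulator docks through short tails. Trimming one residue from the Rpt2 tail seems harmless, possibly because the stump still binds, yet deleting three exposes a weakened joint. Both times, something written off appears to go on working.

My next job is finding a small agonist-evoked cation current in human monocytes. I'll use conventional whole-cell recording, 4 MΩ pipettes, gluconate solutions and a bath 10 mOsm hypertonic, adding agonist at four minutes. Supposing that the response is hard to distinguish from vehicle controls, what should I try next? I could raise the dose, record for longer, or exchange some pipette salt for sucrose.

All three options take it for granted that my solutions have abolished anion current, when they may only have weakened it. The hypertonic bath is my withheld doxycycline: in neutrophils, dialysis opens swelling-activated channels even in shrinking cells. Gluconate is my trimmed tail, since it retains about a sixth of chloride's permeability. If monocytes are similar, a drifting outward background could bury a real response. Waiting could make it worse, and in neutrophils lowering pipette ionic strength enlarges it severalfold.

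For monocytes this is only a suspicion, so I'll first swap bath gluconate for chloride late in a recording, with free divalents matched and junction potentials corrected. More outward current would reveal open anion channels. In that event I'll hold ionic strength near 150 mM, add 100 µM NPPB throughout and repeat the swap. I'll also test NPPB against the agonist response in perforated patch, and stay with blocker-free perforated recording if it interferes.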